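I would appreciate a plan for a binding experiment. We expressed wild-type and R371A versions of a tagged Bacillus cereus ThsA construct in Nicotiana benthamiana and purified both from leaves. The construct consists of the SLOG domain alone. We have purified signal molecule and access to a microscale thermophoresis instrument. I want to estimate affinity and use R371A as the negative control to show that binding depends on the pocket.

Pocket mutants need special care when the sensor is attached to a working NADase and the readout is NAD+ loss or tissue death. In full-length ThsA, the SLOG domain appears to inhibit the enzyme, so R371A can raise activity in leaves. Your construct has no catalytic domain to release, and you are measuring binding directly. Use R371A as you intended.

1. Check both preparations on a gel and by size exclusion, and measure their concentrations. Compare thermal unfolding profiles so that a misfolded protein is not mistaken for a specific binding defect.
2. Label both proteins in the same way, remove free dye where the labelling method requires it, and transfer them into one assay buffer. Dissolve the ligand in that buffer too.
3. Choose a fixed protein concentration that gives adequate fluorescence and is preferably well below the expected dissociation constant.
4. Prepare a twofold ligand dilution series extending well below and above the expected constant, with a ligand-free sample. Mix it with each protein and allow binding to reach equilibrium.
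5. Run both series with identical settings. Inspect the traces for aggregation and the capillary scans for sticking, then repeat with independent preparations.
6. Fit the response to baseline + amplitude × L / (Kd + L), where L is the free ligand concentration. Total ligand is a good approximation when protein is well below Kd. Otherwise, use the quadratic binding model.
7. Report the wild-type Kd with its uncertainty and show the mutant curve beside it. If the mutant does not approach saturation, report weak or undetectable binding over the tested range without forcing a fit.

A saturable wild-type curve, together with a much weaker response from folded R371A, would support binding at the pocket. That comparison answers your question, and you can proceed with the proteins you already have.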